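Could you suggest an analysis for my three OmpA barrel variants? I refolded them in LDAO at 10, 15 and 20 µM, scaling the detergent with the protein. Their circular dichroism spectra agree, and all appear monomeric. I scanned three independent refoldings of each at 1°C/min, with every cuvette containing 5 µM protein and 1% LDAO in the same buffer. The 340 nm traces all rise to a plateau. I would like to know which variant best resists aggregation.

These traces arise when heated barrels clump into particles that scatter light, so the midpoint reflects both the protein and its surroundings. Rankings can mislead when samples share a detergent-to-protein ratio but are scanned at different absolute concentrations, because increasing both can postpone aggregation. Your stocks differed that way, but your cuvettes all held 5 µM protein and 1% LDAO and were heated at one rate. You can compare them directly, without any extra concentration series.

Subtract a 1% LDAO blank and fit each trace to A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], where A0 is the baseline, ΔA the amplitude, Tm the midpoint and w the width. Calculate each variant's mean Tm across refoldings, then put confidence intervals on the differences. The highest midpoint identifies the most resistant variant, provided its lead exceeds that uncertainty.

Report the values as apparent aggregation midpoints, with both concentrations and the ramp rate alongside. They rank the variants under those conditions and do not measure equilibrium stability.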